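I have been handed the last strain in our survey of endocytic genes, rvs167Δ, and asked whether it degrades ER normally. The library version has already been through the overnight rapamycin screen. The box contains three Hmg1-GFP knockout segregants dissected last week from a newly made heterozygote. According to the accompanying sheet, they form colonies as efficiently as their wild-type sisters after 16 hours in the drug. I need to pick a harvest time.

I should harvest at 16 hours, as usual. I would turn to acute depletion and early imaging if an oddly healthy library stock were hiding a null that dies in rapamycin, as can happen with end3Δ. These segregants are fresh and survive the whole treatment, so that concern does not apply. Being an endocytic mutant is not enough to rule out the assay. I will use 200 ng/mL rapamycin, blot for GFP, and express free GFP over free plus fused GFP relative to the wild-type sisters.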